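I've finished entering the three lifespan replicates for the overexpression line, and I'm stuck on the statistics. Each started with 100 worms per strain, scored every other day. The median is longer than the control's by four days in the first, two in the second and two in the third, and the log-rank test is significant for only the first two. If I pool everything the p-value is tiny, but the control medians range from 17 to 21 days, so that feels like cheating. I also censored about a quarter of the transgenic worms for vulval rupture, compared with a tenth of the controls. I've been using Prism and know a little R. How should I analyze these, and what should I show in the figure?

Analyze all three together, stratified by replicate. That compares each worm only with its own run's controls, so the shifting baseline is handled properly. Three effects in the same direction are encouraging, and a two-day difference can easily miss significance in one run.

1. Make one row per worm, with day, status (1 for dead, 0 for censored), strain and replicate. Keep ruptured worms in, censored on the day you found them, and set the control as the reference strain.

2. In R, load the survival package and run `fit <- coxph(Surv(day, status) ~ strain + strata(replicate), data = d)`. Then `summary(fit)` gives the hazard ratio and 95% confidence interval, with a ratio below 1 favoring your line. The same formula in `survdiff()` gives the stratified log-rank test.

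3. Check `cox.zph(fit)` and the curves. If the effect changes markedly with age, describe the hazard ratio as an average and add each replicate's restricted mean lifespans.

4. Repeat the analysis with ruptures counted as deaths in both strains. This is your most important check, because censoring 25% against 10% could flatter the line by removing its frailer animals. If the benefit holds, say so. If it vanishes, report both analyses and limit the claim to lower mortality from causes other than rupture.

5. For the figure, use Prism to draw three small Kaplan-Meier panels on identical axes, plus a panel of rupture percentages by replicate, since that is a phenotype too. If space is tight, show one of the two-day replicates and put the others in the supplement. Give the stratified result in the legend, and tabulate deaths, censored counts, medians and p-values for each run.

Your p-value reflects the number of worms more than run-to-run reproducibility, so state all three gains in the text. If you do another experiment, an independent overexpression line would add more than a fourth repeat, because it tests whether the longevity and rupture are peculiar to this line.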